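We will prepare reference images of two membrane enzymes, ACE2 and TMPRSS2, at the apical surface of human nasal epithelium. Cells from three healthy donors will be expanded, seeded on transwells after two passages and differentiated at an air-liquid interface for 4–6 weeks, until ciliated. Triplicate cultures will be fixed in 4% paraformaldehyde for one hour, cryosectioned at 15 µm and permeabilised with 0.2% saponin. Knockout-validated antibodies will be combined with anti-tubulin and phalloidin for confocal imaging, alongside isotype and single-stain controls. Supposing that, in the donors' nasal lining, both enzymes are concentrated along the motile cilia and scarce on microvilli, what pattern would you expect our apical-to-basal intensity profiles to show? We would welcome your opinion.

The main question is whether cultured cells will place these enzymes where the nose does. Expansion strips away the differentiated phenotype, and prolonged passaging can impair its recovery. However, two passages is modest, and 4–6 weeks at an air-liquid interface normally rebuilds a polarised epithelium with motile cilia and the machinery that sorts proteins into them. Culture may alter expression levels or the proportion of ciliated cells, but that would mainly change the brightness and frequency of positive cells. Reversing the pattern would require altered targeting in otherwise well-ciliated cells, which there is no particular reason to expect.

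The compartments are also easy to resolve. Cilia extend roughly 5–7 µm above the surface, whereas microvilli reach only about 1–2 µm, and the validated antibodies and controls support assigning signal to each.

Moving from apical to basal through ciliated cells, I would expect ACE2 and TMPRSS2 to peak within the tubulin-positive ciliary band, fall as the phalloidin peak is reached, and remain low through the cell body in all three donors.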